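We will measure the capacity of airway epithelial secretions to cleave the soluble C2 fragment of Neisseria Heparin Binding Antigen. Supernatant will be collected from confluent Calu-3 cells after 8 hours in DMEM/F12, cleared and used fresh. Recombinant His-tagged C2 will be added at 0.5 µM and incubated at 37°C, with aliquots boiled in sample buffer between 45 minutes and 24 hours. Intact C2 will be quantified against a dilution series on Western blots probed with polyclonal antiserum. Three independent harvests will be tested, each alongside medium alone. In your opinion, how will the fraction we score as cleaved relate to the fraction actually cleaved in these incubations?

The assay scores cleavage as loss of the full-length band, so it depends on measuring that band accurately and on proteolysis being the reason it declines. The dilution series handles the nonlinear response of a Western blot, provided samples fall within its range. Boiling in sample buffer stops the reaction at defined times, and fresh, cleared supernatant preserves enzyme activity while excluding uptake by cells.

A polyclonal antiserum may recognise cleavage products more or less strongly than their parent. That would matter if cleavage were calculated from the ratio of product to intact signal. Here, intact C2 is compared with standards of the same protein, so products that stain poorly or run off the gel do not distort the estimate.

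Loss unrelated to the secretions, such as spontaneous breakdown or sticking to the tube, should be modest at 0.5 µM, which is roughly 10 µg/mL for a protein of this size. The parallel incubation in medium alone will reveal it and provides the reference at each time point.

The fraction scored as cleaved, calculated as one minus the ratio of intact C2 in supernatant to that in the time-matched control, should therefore track the fraction actually cleaved without substantial systematic bias. Its precision will be that of ordinary densitometry, so differences of a few percent will not be resolved, but the extent and time course across three harvests should be reliable.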